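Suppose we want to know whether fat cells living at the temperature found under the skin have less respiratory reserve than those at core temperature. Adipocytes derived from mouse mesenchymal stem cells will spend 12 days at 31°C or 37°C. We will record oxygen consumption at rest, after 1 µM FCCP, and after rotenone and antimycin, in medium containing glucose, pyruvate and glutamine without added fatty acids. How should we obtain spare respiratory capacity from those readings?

Each reading is mitochondrial respiration plus a non-mitochondrial remainder, N, which is what persists after rotenone and antimycin. Basal respiration is therefore B = resting rate − N, the maximum is M = FCCP rate − N, and spare capacity is S = M − B.

Writing Δ for adapted minus control gives ΔS = ΔM − ΔB. Any conclusion about reserve thus depends on both terms, and they respond differently to the temperature of the assay.

Basal respiration is about 2.5-fold higher in the adapted cells whether it is measured at 31°C or 37°C. If the control value is b, then ΔB is roughly 1.5b. The maximum, however, is higher in adapted cells when both groups are assayed at 31°C and equal when both are assayed at 37°C, for reasons still unsettled.

A standard 37°C run therefore gives ΔM ≈ 0 and ΔS ≈ −1.5b. This looks like lost reserve, but it comes from a condition that hides the higher maximum. At 31°C, ΔM is positive and must be weighed against ΔB. The procedure follows from this.

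1. Assay both culture groups side by side at 31°C and, on matched plates, at 37°C.
2. Titrate FCCP for each group at each temperature, since a fixed dose could cap M.
3. Measure N in every well. It cancels in S, but it affects M and B, and it is higher in adapted cells at 31°C.
4. Calculate B, M and S, and compare groups only within an assay temperature. Remember that the 31°C run acutely cools the controls, which lowers their respiration and could enlarge ΔM.
5. Treat B/M near one as a reason to look for a hidden difference.

If titration restores the gap at 37°C, change the dose. If the gap appears only at 31°C, report M and S for both assay temperatures, and do not claim an adaptive loss of reserve from the 37°C values alone.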